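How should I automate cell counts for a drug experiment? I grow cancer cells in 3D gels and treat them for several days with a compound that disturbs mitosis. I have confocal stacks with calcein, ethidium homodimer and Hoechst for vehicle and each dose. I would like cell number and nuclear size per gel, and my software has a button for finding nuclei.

**Best answer:** Outline cells in the calcein channel first, without nuclear seeds, and add the ethidium-positive dead ones. Some such drugs can leave about half the cells without a Hoechst-visible nucleus, and ethidium may not flag them. Your button would silently drop those cells while counting fragments as extras.

Assign each DNA piece to its enclosing body, then score that body's nucleus as intact, fragmented or undetectable. Report total cells, the fragmented fraction, and f = cells without detectable nuclei / all cells. Always put f beside nuclear size, which describes only the remaining cells.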